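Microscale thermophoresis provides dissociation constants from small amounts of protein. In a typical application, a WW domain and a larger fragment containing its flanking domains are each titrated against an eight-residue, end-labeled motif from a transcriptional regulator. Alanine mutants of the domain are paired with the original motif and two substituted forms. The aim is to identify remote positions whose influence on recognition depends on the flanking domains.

The design needs two ligand lengths from the outset. Comparing constructs with the minimal motif alone can credit flanking domains with effects that also depend on the probe. A pronounced remote coupling may recur with both substitutions yet be absent with a longer ligand of comparable affinity, narrowing the gap between constructs.

Prepare a second probe extended with the regulator's own sequence. For each construct and length, determine four constants: unmutated (Kw), protein mutated (Kp), ligand mutated (Kl) and both mutated (Kpl). Include every position to be interpreted and several apparently silent ones. Coupling equals RT ln[(Kp × Kl)/(Kw × Kpl)], with negative values denoting excess weakening in the double mutant.

Next, find the multidomain-minus-isolated difference at each length, estimating uncertainty from repeated complete cycles. A difference retained with both probes supports a role for the flanking domains across those ligands. One confined to a single probe should be reported with that probe's length and label.

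Evidence for such length effects is limited, and neither map is automatically correct. Because extension displaces the dye, use competition with unlabeled short and long peptides to distinguish the two influences.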